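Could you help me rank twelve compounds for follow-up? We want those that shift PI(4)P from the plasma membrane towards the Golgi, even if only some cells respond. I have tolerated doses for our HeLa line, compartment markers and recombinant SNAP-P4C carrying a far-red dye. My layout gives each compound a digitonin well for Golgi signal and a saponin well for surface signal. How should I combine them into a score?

Drop the paired wells, which lose each cell's balance. Antibodies need separate detergents, but SNAP-P4C labels surface, Golgi and endosomes together. Fix with 37°C 4% paraformaldehyde and 0.2% glutaraldehyde, quench, then stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA. Wash cold and post-fix. Divide each cell's background-subtracted Golgi mean by its plasma membrane mean, and rank compounds by how that distribution shifts from vehicle. Support is mostly qualitative, so first confirm that GSK-A1 raises this relative index and PI4KIIIβ-IN-10 lowers it.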